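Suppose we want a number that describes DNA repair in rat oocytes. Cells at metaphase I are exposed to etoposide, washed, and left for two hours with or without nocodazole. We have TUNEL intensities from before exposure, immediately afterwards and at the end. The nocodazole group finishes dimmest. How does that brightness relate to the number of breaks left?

TUNEL counts only breaks its enzyme reaches, so signal ≈ breaks × accessibility. Between groups, therefore, signal ratio ≈ break ratio × accessibility ratio.

Damaged mouse bivalents recovering without microtubules become disorganised, probably reducing accessibility, and can look dimmer than repairing controls while still broken. Rats need checking. Disorganisation develops only with both insults, so drug-only and time-zero controls can miss it.

Score the recovered bivalents, and treat dim, disorganised ones as probably under-labelled. Comet lysis removes the accessibility term, so calculate (recovered − undamaged)/(freshly damaged − undamaged) for both assays, claiming better repair only if comets agree.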